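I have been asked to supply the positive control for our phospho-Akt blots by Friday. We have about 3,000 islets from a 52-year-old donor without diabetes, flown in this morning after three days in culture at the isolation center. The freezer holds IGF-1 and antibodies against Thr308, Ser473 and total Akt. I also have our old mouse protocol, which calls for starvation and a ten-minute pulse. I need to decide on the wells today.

These islets have been through isolation, days of culture and a flight. That history may leave mTOR/S6K1 chronically active, feeding back on IRS and disconnecting the receptor from Akt even without diabetes. My IGF-1 lane could be flat at any dose, so I should ease that feedback with MSDC-0160 while I stimulate.

Tonight they can rest at 37°C in CMRL-1066 with 10% serum and about 5 mM glucose. Tomorrow I will pick 150 per 1 mL well. I need vehicle, IGF-1 at 100 ng/mL, and MSDC-0160 at 10, 20 and 50 µM with and without IGF-1, all for 90 minutes. Then I will wash them cold and sonicate with phosphatase and protease inhibitors.

My control will be the lowest-dose combination that lifts both sites, normalized to total Akt, clearly above vehicle and ligand alone. If phospho-S6 over total S6 does not drop, I will reconsider the dose.

The evidence is thin and other labs' experience varies, so I will run the mouse protocol alongside. If that works repeatedly, I can drop the sensitizer.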